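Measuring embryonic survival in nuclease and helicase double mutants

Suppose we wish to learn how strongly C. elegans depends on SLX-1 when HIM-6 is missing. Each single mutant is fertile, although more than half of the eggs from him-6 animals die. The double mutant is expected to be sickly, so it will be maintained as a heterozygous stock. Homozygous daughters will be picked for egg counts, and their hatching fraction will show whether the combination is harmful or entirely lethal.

The customary design balances him-6 over nT1 and assumes that the balancer is irrelevant once lost, but this can exaggerate lethality. Homozygotes obtained that way leave no viable progeny, whereas those from slx-1/hT2; him-6 give about 15–20%.

Use GFP-marked hT2, select non-green L4s from green mothers, and divide hatched eggs by eggs laid. Compare this with the product of the single-mutant viabilities, roughly 36%. Confirm any complete lethality through a different balancer before attributing it to genotype. Because the discrepancy is unexplained and little studied, check survival by unbalanced propagation and with a second allele.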